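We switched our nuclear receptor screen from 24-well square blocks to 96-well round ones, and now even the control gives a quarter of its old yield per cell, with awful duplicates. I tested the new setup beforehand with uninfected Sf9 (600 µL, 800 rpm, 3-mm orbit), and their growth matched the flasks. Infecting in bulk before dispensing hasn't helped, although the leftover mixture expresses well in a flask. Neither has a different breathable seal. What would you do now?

I'd raise the speed to about 1,200 rpm, assuming these are 2-mL U-bottom wells, because my best bet is that your infected cells are settling at 800. The corners of your old wells acted as baffles, whereas liquid in a narrow round well mostly swirls. Infected Sf9 use more oxygen and settle faster as they swell, so your growth test could pass under conditions that fail for expression. Borderline mixing would explain the duplicates too, and the good flask result clears your cells and virus.

The exact speed needed may vary, so run one comparison with your control receptor. First check with medium that the seal stays dry at 1,200 rpm on your 3-mm orbit, since a wet seal passes little air. Then infect a single batch and dispense at least four round wells each at 600 and 300 µL, plus uninfected wells to check viability. Include the old 24-well setup at its original settings and a flask. If a second shaker is free, also run your current setup and square 2-mL wells at 400 and 600 µL, all at 800 rpm. Keep the reservoir mixed while dispensing and count a few wells straight away to exclude uneven seeding.

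On day two, look for deposited cells immediately after stopping the shaker, or compare a count from the top of a well with one after resuspension. Settling means you need stronger agitation. If the cells are suspended but yield improves at lower volume, oxygen is the likely limit, and infecting at about 1 × 10^6/mL should also help. Weigh the blocks at the start and end as well. Evaporation is less likely, but losses above about 10%, or worse edge wells, call for more humidity and a water-filled outer ring.

Adopt whichever condition brings yield per cell close to the 24-well result with replicates within about 20%. If none does, run the screen in 24-well blocks and transfer to 96 wells for lysis and purification, which keeps much of the throughput. Either way, repeat the constructs already screened in round wells at 800 rpm, because weak expressers may have been scored as negatives. If you amplify virus in these blocks, use the higher speed for that too.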